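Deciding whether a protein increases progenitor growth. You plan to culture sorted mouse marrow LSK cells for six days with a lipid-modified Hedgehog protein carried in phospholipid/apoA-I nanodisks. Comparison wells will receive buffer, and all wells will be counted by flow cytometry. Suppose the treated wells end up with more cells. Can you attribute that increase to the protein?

Buffer alone cannot settle this. Empty phospholipid/apoA-I disks themselves increase total cells and absolute LSK numbers in six-day mouse LSK cultures, even though they produce no measurable β-catenin rise at 24 hours.

Prepare empty disks alongside the loaded batch from the same materials, matching disk dose and residual detergent. Culture loaded-disk, empty-disk and buffer wells for all six days. Compare absolute counts, because percentages can conceal expansion. A consistent gain of empty disks over buffer shows an active carrier preparation. Credit the protein only with the gain over empty disks.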